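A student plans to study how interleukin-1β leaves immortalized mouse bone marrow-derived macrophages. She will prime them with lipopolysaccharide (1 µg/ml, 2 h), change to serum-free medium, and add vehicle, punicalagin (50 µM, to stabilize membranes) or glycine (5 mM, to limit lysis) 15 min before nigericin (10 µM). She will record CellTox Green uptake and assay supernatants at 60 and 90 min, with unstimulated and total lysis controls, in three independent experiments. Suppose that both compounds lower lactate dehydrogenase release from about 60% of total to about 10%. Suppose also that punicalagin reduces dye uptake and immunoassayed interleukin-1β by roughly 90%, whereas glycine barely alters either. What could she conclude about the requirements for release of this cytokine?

A primed macrophage enters the serum-free medium loaded with pro-interleukin-1β and NLRP3. Within minutes of meeting nigericin it loses potassium, and inflammasome assembly and caspase-1 activation follow. Gasdermin D pores then admit dye and pass the small mature cytokine, whereas tetrameric lactate dehydrogenase mostly waits for membrane rupture. The short serum withdrawal should not undo priming and is shared by all groups.

Either compound might interrupt this sequence before the membrane is involved. For glycine, that does not hold up, because dye entry and cytokine release continue almost unchanged. Nor can the remaining lysis readily explain the cytokine, since a sixfold fall in lysis leaves release intact. At 60 and 90 minutes, however, these cells are permeable and probably metabolically dead, so their lack of rupture does not imply survival.

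Punicalagin, an antioxidant polyphenol, deserves more thought. It arrives after two hours of priming, too late to remove most of the precursor, and nigericin drives potassium loss directly. Antioxidant action would have to suppress activation almost completely to explain the result, which seems less likely than action at the membrane. Even so, an upstream block would give the same three readouts. Finding ASC specks and mature cytokine retained inside treated cells would distinguish the two.

She could conclude that nigericin-induced interleukin-1β release does not require cell lysis and closely follows membrane permeabilization. The punicalagin result supports a requirement for permeabilization as the likeliest reading, with confirmation of intact processing needed to make that causal claim firm. She could not conclude that the cytokine is secreted by living cells.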